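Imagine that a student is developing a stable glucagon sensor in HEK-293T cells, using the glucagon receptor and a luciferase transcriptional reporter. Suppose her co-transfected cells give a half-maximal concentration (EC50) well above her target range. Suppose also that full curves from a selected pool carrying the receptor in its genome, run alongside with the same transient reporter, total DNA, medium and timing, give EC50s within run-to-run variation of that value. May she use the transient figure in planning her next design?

**1. Start by comparing the two delivery formats. What does that show?**

Their EC50s agree within the variation between runs, under matched conditions. This is the deciding fact, because it shows directly that transient delivery is not appreciably understating this sensor's sensitivity.

**2. When would a transient EC50 lead her astray?**

It would do so if she were building a stable AT1R sensor for angiotensin II in HEK-293T cells. Co-transfection there yields an EC50 more than a hundred times that of a selected receptor-integrated pool, even with the reporter transient in both. She would need to integrate the receptor and obtain the pool's curve before amplifying or giving up, instead of trusting plasmid titration to fix things. That gap cannot be assumed for other receptors, which is why a matched comparison is the appropriate check.

**3. What should she do now?**

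Her glucagon sensor has already passed that check. She should accept the transient EC50 as a fair guide and go on with her design work, weighing amplification against the response she gets at her target concentrations.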